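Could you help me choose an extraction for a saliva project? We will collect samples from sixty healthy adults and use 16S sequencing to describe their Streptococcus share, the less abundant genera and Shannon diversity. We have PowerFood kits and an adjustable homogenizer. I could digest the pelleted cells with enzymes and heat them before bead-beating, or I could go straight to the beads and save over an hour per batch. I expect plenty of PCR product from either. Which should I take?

Start with digestion. Adding mutanolysin to beating raises Streptococcus and Staphylococcus shares among human-associated bacteria. In raw cow's milk depleted of fat, casein and cow DNA, the full procedure below gives larger shares of both and higher Shannon diversity than beating alone, despite similar amplicon yields. Plentiful product therefore cannot settle your choice. Outcomes differ between labs, so treat a shift in your saliva as a risk to check.

1. Pellet some pilot saliva and resuspend each portion in about 100 µL. Prepare matching portions of a whole-cell mock community containing streptococci, staphylococci, Gram-negatives and Corynebacterium.
2. Add 450 µL Solution MBL, 100 U mutanolysin and 1 µL lysozyme. The specified 25 µg/mL for lysozyme could mean stock or final concentration, so write down which you use.
3. Shake at 350 rpm for 30 minutes at 37 °C.
4. Add 10 µL proteinase K at 12.5 mg/mL, and shake at the same speed for 30 minutes at 55 °C.
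5. Hold at 70 °C for 10 minutes, beat four times for 30 seconds at 6.5 m/s, and complete the column purification.
6. Run saliva and mock in triplicate, beside triplicates that lack enzymes but receive identical incubations, heating, beating and PCR.
7. Compare genus shares and Shannon diversity. A difference larger than the replicate scatter shows that the enzymes matter. They improve accuracy if the mock moves closer to its known makeup, which a rise in diversity alone does not establish.
8. Beat further digested mock portions for just 10 seconds at 4 m/s. More force is not always more accurate, although gentle treatment can under-recover Corynebacterium.

Process the sixty samples at the setting that reproduces the mock best, retaining the enzymes unless the pilot shows little benefit or poorer accuracy.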